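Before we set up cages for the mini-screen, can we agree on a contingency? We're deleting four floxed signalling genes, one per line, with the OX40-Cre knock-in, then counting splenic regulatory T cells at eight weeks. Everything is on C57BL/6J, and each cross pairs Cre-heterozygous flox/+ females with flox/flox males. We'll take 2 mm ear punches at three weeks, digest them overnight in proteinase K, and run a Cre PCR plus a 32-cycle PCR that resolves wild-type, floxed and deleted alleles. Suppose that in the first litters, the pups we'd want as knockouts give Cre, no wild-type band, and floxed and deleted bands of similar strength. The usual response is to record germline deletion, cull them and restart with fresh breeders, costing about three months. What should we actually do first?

Floxed and deleted bands of similar strength look like a flox/deleted animal, and the mothers carry both Cre and a floxed allele, so germline deletion is possible. A mix-up with heterozygotes doesn't fit the missing wild-type band, and contamination would hardly pick out the wanted genotype. But before culling, I'd be assuming that the deleted band represents an allele present in every cell.

An ear punch doesn't establish that. Skin contains regulatory and activated T cells, exactly where OX40-Cre should work, and any recombination in other skin cells would add to the signal. Could a minority of cells give an equally strong band? After 32 cycles the reaction may be near its plateau, and if the deleted product is shorter, as it often is, it can be heavily favoured. So I can't read equal bands as equal copy numbers, and a proper flox/flox knockout could give this pattern.

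The littermates should separate the explanations. Deletion in the mother's germline would generally reach pups whether or not they inherit Cre, assuming the loci are unlinked. Some Cre-negative pups lacking the wild-type band should then show the deleted band too. Somatic deletion would leave those pups clean. It could also show up in Cre-positive pups that have a wild-type band, whose floxed allele came from the Cre-free father and can only have recombined after fertilization. All these lanes will already be on the gel.

I'd keep the pups and breeders, and first compare the deleted band across Cre-negative and Cre-positive littermates, line by line. I'm confident the stated result doesn't justify restarting, though I can't yet say which explanation is right. If deletion tracks strictly with Cre, we continue, confirming at harvest that sorted B cells remain essentially undeleted. If Cre-negative pups carry it, we record germline deletion and revise the breeding for that line alone.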